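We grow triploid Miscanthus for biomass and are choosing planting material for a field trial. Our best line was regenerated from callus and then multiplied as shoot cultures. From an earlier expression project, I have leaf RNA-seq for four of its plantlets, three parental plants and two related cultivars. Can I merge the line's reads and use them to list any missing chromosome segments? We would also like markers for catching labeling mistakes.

Keep the four plantlets separate. They may have inherited different cell lineages from the culture. An equal mix of deleted and intact samples turns a lost allele into a fraction near 1/6, which still looks heterozygous. Keeping only shared calls is also unsafe, because it can discard the deletion most of your plants carry.

1. Build a baseline of sites heterozygous in all three parental plants. Start with depth above 10 and more than five reads per allele.

2. Plot each plantlet's allele losses along the chromosomes at well-covered sites. Inspect short consecutive runs as well as broad windows, taking agreement among neighboring genes as your evidence. Estimate noise by comparing the parental plants, since differences among plantlets may be real.

3. Restore sites removed by SNP-cluster filters within each run. Losing one of three copies should leave fewer heterozygous sites, with fractions moving from 1/3 or 2/3 to 1/2.

4. Accept partial losses. If a proportion f of cells has the deletion, an allele unique to that copy is expected at (1−f)/(3−f), although RNA follows this only roughly. Label regions as shared or sample-specific, and retain both.

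5. Sequence a couple of sites per region in genomic DNA to exclude allele-specific expression. Survey dozens of plantlets, because four cannot establish prevalence. Include roots, rhizomes, leaves and parental controls, since loss can be complete in one organ and partial in another. Confirm copy number by DNA depth or digital PCR.

6. For your labeling markers, require point variants present in all four plantlets and absent from the parent and related cultivars. Validate them in independent plants from different batches.

Your line may prove uniform, and the survey will check that for these regions. Expect approximate boundaries and no information on unexpressed or homozygous regions. Finding a deletion will not show that it affects yield.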